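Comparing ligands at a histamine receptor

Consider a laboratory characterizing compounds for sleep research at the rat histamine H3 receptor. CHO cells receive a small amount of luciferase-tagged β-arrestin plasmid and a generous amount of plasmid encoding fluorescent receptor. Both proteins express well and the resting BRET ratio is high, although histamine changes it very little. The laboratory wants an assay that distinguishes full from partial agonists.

Reduce receptor DNA over about three orders of magnitude while holding arrestin DNA at a low amount that gives dependable luminescence. A reasonable six-well screen runs from 1,000 ng down to 1 ng against 100 ng arrestin plasmid, with empty vector making up the difference. A few twofold dilutions may never leave the plateau.

Acceptor excess is customary in BRET, but H3 is constitutively active. Adding receptor adds spontaneously active molecules, which may bind arrestin before histamine arrives. Even a full agonist can then appear inert.

At every level, measure acceptor emission divided by donor emission with vehicle, saturating histamine and an inverse agonist. Subtract the donor-only ratio from the vehicle ratio for net basal BRET, and the vehicle ratio from each ligand ratio for ΔBRET. An elevated baseline, a weak histamine response and a clearly negative inverse agonist response together indicate excess receptor. Compare agonists where positive ΔBRET is largest and reproducible, and reserve high expression for inverse agonists.

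This guidance rests on tagged P2Y1 in one cell line, so the titration must establish whether H3 behaves likewise.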